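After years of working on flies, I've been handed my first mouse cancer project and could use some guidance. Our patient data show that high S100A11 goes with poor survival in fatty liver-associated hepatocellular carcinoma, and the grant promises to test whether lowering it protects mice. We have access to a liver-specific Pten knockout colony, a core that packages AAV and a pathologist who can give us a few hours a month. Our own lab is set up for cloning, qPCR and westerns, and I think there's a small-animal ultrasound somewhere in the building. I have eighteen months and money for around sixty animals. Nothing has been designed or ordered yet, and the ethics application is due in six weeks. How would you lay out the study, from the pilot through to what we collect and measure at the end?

I'd give AAV8 knockdown once livers are fatty, with tumor burden at twelve months as the primary endpoint. Reserve mice now, because aging them is your bottleneck.

- In months 1 to 3, screen five hairpins in mouse liver cells and package the best two, a nontargeting control and a validated S100A10 hairpin. Use a miR-30 backbone with GFP under the hepatocyte-specific TBG promoter, since strong U6 hairpins can damage liver and promote tumors.
- In months 4 to 5, pilot four knockouts per S100A11 or control vector at 2e11 vg intravenously. Look for 70% knockdown at four weeks, without ALT exceeding controls. Blot for S100A10 too. Sustained S100A11 knockdown may lower this related protein without changing its mRNA, and losing it can promote tumors in fatty liver, possibly hiding protection.
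- In month 6, randomize sixteen five-month-old knockouts per piloted vector. If S100A10 fell, replace the weaker hairpin with S100A10-only knockdown. Whether its loss raises or lowers liver fat is unsettled, so check in that group. Males develop more tumors, but this still detects only large effects, so check power against colony records.
- Weigh weekly, bleed every two months and scan monthly from eight months of age. Include these procedures, the optional group and humane endpoints in the ethics application.
- Around month 13, record liver weight and score tumor number and size separately. Collect serum, fix tissue for blinded H&E, Sirius red and Ki67, and freeze tumor and adjacent liver separately for qPCR, westerns for both proteins and triglycerides.

Measure S100A11 in the tumors themselves, because dividing cells lose AAV. Knockdown can fade, so plan a half-dose booster after three months, though antibodies may blunt it. Expect many adenomas at this age. If the grant requires carcinoma, start with older mice and collect at fifteen to eighteen months of age.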